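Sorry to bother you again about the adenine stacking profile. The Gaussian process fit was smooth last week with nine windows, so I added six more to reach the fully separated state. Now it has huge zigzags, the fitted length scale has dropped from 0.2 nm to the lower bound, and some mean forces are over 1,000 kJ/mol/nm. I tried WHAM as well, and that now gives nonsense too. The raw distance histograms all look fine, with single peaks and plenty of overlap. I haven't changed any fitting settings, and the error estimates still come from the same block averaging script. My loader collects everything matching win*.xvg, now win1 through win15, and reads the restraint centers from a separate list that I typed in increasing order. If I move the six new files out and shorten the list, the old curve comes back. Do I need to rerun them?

No, your runs are almost certainly fine. The loader is probably sorting the names as text, giving win1, win10, win11 and so on through win15, followed by win2 through win9. Every file after the first then gets the wrong restraint center. With nine windows, text order and numerical order were the same.

That would explain the enormous forces, which come from multiplying the spring constant by the distance from the assigned center. It also breaks both WHAM and the Gaussian process while leaving the raw histograms untouched.

To confirm it, print each filename in loaded order beside its assigned center and mean distance. The last two should normally agree within a few hundredths of a nanometer. In Python, you can fix the order with files = [f"win{i}.xvg" for i in range(1, 16)], provided the numbering follows increasing distance. Regenerate the forces and WHAM input, then refit from your original starting settings. The length scale should return to around 0.2 nm.

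If the order turns out to be right, compare your typed centers and force constants with the six new run inputs, looking for a typo, different units or a changed spring constant.

For future additions, keep the filename, center and force constant together on one line of a metadata file, so they can't get out of step.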